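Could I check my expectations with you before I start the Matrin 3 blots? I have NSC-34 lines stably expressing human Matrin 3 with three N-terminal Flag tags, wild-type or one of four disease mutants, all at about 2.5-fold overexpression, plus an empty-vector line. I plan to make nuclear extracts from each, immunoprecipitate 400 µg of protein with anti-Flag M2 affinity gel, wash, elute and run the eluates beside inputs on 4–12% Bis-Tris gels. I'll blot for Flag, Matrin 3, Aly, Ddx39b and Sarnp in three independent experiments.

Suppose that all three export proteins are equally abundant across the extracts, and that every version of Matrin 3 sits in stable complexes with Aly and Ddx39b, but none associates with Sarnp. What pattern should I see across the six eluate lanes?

Let's draw six lanes and ask what separates the empty-vector lane from the other five. All receive the same resin and 400 µg of extract, and we have assumed equal amounts of the export proteins. Anything sticking directly to M2 or agarose should therefore appear in all six. Could that background mimic binding? It would have to approach the specific signal, which is unlikely for stable complexes after proper washing, and the empty-vector lane would reveal it.

What might that control fail to cancel? Only the tagged lanes contain captured Matrin 3, which can bring along RNA and other proteins bound to it. That matters if we later claim direct contact, when an RNase treatment would help. Here, though, we have stipulated association with Aly and Ddx39b and none with Sarnp, so it doesn't change our prediction.

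We should also consider the antibody itself. Boiling the resin releases mouse heavy and light chains at about 50 and 25 kDa, close to Ddx39b at about 49 kDa and Aly and Sarnp at roughly 30 kDa. These could interfere with an anti-mouse secondary, but they would show in the empty-vector lane too, and eluting with 3×Flag peptide largely avoids them.

So we should see Flag and Matrin 3 bands at roughly 125 to 130 kDa in the wild-type and all four mutant eluates, with Aly and Ddx39b in those same five lanes. The empty-vector eluate should be blank or show only faint background, even for Matrin 3, since the endogenous protein has no tag. Sarnp should be absent from all six eluates, while all three export proteins appear evenly across the inputs. If the complexes form to similar extents, Aly and Ddx39b intensities should roughly track the recovered Flag signal.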